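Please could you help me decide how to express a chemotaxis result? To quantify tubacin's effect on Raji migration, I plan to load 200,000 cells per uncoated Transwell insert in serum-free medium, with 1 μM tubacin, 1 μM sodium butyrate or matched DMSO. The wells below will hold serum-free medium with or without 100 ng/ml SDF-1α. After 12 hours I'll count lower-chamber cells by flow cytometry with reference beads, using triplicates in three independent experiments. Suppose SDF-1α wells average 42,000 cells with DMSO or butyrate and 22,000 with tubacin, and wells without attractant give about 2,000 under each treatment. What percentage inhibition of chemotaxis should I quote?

The lower chamber collects cells that cross spontaneously as well as those responding to SDF-1α, so subtract each treatment's no-attractant count before comparing. That leaves 40,000 cells with DMSO or butyrate and 20,000 with tubacin, or 20% and 10% of the input.

Could death or slower division account for the difference? Tubacin would have to roughly halve the available cells in 12 hours. Raji cells take about a day to double with serum and grow less without it, leaving little growth to suppress, and 1 μM is a modest dose of this HDAC6 inhibitor, unlikely to kill many so quickly. Losing half the cells should also lower the no-attractant counts, yet those stay at 2,000. Reduced migration is the sensible reading.

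Inhibition is therefore 100 × (1 − 20,000/40,000). Calculate this for each independent experiment from its triplicate means, and give the mean and SD of the three values. Quote about 50% inhibition of SDF-1α-induced chemotaxis by 1 μM tubacin relative to DMSO, with none by 1 μM butyrate.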